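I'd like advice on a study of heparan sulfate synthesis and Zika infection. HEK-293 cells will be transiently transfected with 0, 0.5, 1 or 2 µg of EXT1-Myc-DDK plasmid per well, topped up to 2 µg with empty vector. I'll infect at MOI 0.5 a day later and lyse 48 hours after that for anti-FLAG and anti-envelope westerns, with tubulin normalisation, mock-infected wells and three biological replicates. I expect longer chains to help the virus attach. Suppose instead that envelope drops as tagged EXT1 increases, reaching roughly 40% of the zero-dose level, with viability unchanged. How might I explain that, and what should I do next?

EXT1 works with EXT2 in the Golgi to extend heparan sulfate chains, while other enzymes add the sulfate groups that largely determine protein binding. Raising EXT1 alone can therefore change both chain length and sulfation, and it need not give a stickier cell surface.

Transfection can itself stress cells or stimulate antiviral defences, but every well receives 2 µg of DNA, including the zero-dose reference. With the same amount of reagent, that burden is shared and would not explain a decline that follows EXT1 dose. I would read your result as EXT1 overexpression reducing viral envelope accumulation by about 60%.

The chains might be less sulfated and bind virus poorly, or longer or shed chains might hold virus away from productive entry receptors. Alternatively, excess EXT1 might disturb the secretory pathway that Zika uses for assembly and exit. A western at 48 hours combines entry, replication and spread, so it cannot distinguish these explanations.

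Next, measure surface heparan sulfate by flow cytometry, along with chain length and disaccharide composition. Then use RT-qPCR to compare virus bound at 4 °C with virus internalised after warming, and titre the supernatants to see whether infectious output also falls. Finally, compare wild-type EXT1 with a catalytically inactive version at matched expression. If only the active enzyme lowers envelope, altered heparan sulfate synthesis is the likely cause. If both do, the effect probably comes from the excess protein itself.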